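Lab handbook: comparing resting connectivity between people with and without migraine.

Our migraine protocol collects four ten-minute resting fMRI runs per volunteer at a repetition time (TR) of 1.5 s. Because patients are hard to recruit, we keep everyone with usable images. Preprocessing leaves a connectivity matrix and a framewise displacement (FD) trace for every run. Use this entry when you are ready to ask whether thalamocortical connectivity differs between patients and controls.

An FD trace arises when realignment estimates how far the head has shifted between successive volumes. Constant tremble, slow swells and occasional jolts can all average to the same value while disturbing the images differently. Overall magnitude accounts for only about half the variation in motion features, so covarying the mean can leave a confound.

1. Calculate each trace's mean, median, standard deviation, skewness and log maximum, then fit a gamma distribution for its shape and log scale. These separate steady movers from spiky ones.
2. Apply a maximal overlap wavelet transform to separate fast from slow fluctuations. Keep the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Level j covers 1/(2^(j+1)·TR) to 1/(2^j·TR) Hz, so our three bands are approximately levels 3–5, 1–2 and 6, respectively.
3. Obtain all three Hurst estimates from MATLAB's wfbmesti, because persistence also varies between people.
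4. Average the twelve features over runs, because spectral and Hurst values from one run are noisy.
5. Standardize across volunteers so that units do not dominate, then run principal component analysis. Compare loadings between split halves to confirm stability.
6. Regress five components out of connectivity, and test whether the features predict the residuals using partial least squares with permutations. Add components until they do not. This is the deciding check, since small components can matter and the number needed may vary by pipeline.
7. Compare patients with controls on every component and feature, since similar means establish only similar average displacement.
8. Report the migraine effect once covarying mean FD and once covarying the components, because fuller adjustment can also remove real group variance.

How much these patterns bias connectivity, and in which direction, is not established. Call a surviving effect robust to the measured motion features, and acknowledge that breathing and global signal differences remain possible.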